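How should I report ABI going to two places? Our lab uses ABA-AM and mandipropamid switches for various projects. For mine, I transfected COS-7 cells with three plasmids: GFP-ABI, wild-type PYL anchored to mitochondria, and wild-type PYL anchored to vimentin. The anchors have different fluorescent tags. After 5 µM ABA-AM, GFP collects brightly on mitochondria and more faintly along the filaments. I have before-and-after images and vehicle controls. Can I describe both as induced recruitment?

Measure the change at each structure against its own pretreatment baseline. Make masks from the two anchor channels, exclude pixels where they overlap, and subtract background. Divide mean GFP intensity within each mask by that in nearby cytosol, then subtract the same cell's starting ratio. If both increases reproducibly exceed those with vehicle, report induced recruitment at both sites.

A faint second destination would mean something different if its anchor were PYR^Mandi. That engineered receptor keeps a weak response to micromolar ABA-AM, even alongside PYL, and you would try about 200 nM to make recruitment more selective. Both of your anchors carry wild-type PYL, though, so both are responding to their intended ligand. You can keep your dose, and you should not expect dilution to distinguish two copies of the same receptor.

Unequal brightness can simply reflect how much anchor is present, how densely it is packed, or how accessible it is. Show the anchor channels beside the GFP images and summarize each site's change across independent transfections.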